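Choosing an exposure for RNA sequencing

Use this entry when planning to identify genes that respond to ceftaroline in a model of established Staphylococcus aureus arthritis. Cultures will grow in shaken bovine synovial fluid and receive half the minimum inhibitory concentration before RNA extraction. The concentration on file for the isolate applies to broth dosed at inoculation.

Inhibitory concentrations for S. aureus can be much higher in bovine synovial fluid than in broth, particularly with late dosing. Half the filed value could therefore be far too little.

1. Track your isolate in your fluid lot, because laboratories see different results. With shaking, microscopic aggregates become visible clumps within hours.
2. Time dosing by measured size, and determine ceftaroline's inhibitory concentration for both sizes at matched loads, since infected joints can contain both.
3. To make exposures comparable, treat each size with half its own value, then extract RNA.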